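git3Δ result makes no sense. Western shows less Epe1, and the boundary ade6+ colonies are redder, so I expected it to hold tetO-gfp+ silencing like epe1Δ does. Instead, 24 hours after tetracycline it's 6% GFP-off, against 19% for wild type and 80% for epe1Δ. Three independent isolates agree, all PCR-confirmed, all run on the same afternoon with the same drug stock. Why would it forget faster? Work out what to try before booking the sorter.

My best bet is that git3Δ starts less silenced, and one endpoint can't separate that from fast forgetting. Losing Git3 lowers Epe1 and increases boundary spreading, yet can weaken tetO-gfp+ silencing even with Clr4 still tethered. Why is unknown, though other cAMP targets may contribute. So first run all strains on the analyser without tetracycline, comparing whole distributions.

Next is the readout. Low PKA mimics glucose starvation, which could change reporter output or autofluorescence and push silent cells over a gate drawn on wild type. Third, the isolates could share a parental problem that the deletion PCR wouldn't see, so I'll check endogenous clr4+, TetR-Clr4 and the tetO array length, and recross if any differ. Genuinely faster erasure comes after those. The drug clearly worked, and slower growth should make memory look better.

For the time course, I'll run wild type, epe1Δ and the three isolates at 0, 6, 12, 24 and 48 hours, with untreated controls, keeping them in 3% glucose below about OD 0.5 and counting doublings. Each background needs a no-GFP and a fully expressing control, compared at matched scatter.

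If git3Δ is already brighter at time zero, I'll check TetR-Clr4 by western and pregrow longer without drug. If the shift persists, I'll report an initial silencing defect and leave inheritance unresolved, because dividing by the starting off fraction can't correct for different starting chromatin. If the difference disappears with strain-matched gates, it was the readout. If it starts equally off and decays faster per generation, that points to maintenance, and I'll confirm it by H3K9me2 ChIP-qPCR at 0 and 24 hours.

Meanwhile I'll cross in epe1Δ. A double mutant near 80% would mean the loss still needs Epe1, so I'd ChIP Epe1 at tetO, since total protein may mislead. A low double would point to an Epe1-independent route, possibly acting before release, so it needs a baseline too. Rescue by about 5 mM cAMP would tie it to signalling.

The sorter can wait unless starting states differ and git3Δ has a distinct off population. Then it's worth sorting equally dim cells from each strain, checking their H3K9me2, and following them with and without tetracycline. Any conclusion applies only to that subset.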